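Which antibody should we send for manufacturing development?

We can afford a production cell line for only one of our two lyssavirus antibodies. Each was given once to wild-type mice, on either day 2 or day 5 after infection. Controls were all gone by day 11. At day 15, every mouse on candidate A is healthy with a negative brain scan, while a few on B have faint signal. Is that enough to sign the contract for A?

Best answer: Not yet, because you may be choosing between two ways of delaying death. Even wild-type mice with negative scans can relapse after a single dose. Watch for virus returning two to three weeks after treatment, and keep both cohorts for months, as losses can continue past the second month. Then rank the candidates on final survival within each dosing day. Day 2 will probably beat day 5, but labs disagree about timing and durability, so confirm both in your data before you spend the money.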